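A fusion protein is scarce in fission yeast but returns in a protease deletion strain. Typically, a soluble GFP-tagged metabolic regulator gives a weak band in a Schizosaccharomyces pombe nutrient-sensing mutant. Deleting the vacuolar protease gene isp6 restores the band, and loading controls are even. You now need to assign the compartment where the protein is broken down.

Two causes fit. The vacuole may digest the protein, or losing vacuolar proteolysis may change nutrient signaling so that the protein is no longer marked for destruction. The second mechanism is unproven, but the strength of rescue cannot exclude it.

The most informative check is localization. Label vacuoles with FM4-64 in wild type, each single mutant and the double mutant. Measure GFP within the labeled rings and in the surrounding cytoplasm. Spared substrate should collect within the rings.

Then examine the sensing mutant with its proteases intact. Delivery should produce luminal fluorescence and free GFP at about 27 kDa. Divide free GFP by the sum of free and full-length signals. This fraction should increase in the mutant and decrease without Isp6. Include a tagged, endocytosed transporter to confirm that you can detect cleavage.

Also compare phosphatase-treated and untreated extracts. Rescue accompanied by reduced phosphorylation suggests a change before the degradation step.

Assign the vacuole when accumulation and protease-dependent cleavage agree. Otherwise, record that loss depends on Isp6, possibly indirectly.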